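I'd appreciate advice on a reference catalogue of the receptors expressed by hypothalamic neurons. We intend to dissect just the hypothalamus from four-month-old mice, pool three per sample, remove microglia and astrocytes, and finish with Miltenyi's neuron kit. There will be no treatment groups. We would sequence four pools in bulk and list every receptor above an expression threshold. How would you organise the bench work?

Your reads will come from all the cells that the magnet fails to catch, because the kit labels non-neuronal cells and leaves the rest untouched. With adult whole brain, some labs obtain at least 90% neurons and others find considerable endothelium or oligodendrocytes, for reasons still unknown. In your catalogue, receptors from those cells would clear the threshold and be listed as neuronal. A single region needs its own check, so give one pool to that first.

1. Set aside some suspension before sorting, and process the rest as intended. Count the recovered cells and quantify their RNA.
2. Run RT-qPCR on both portions. Use Map2 for neurons, Cldn5 and Pecam1 for endothelium, Olig2 for oligodendrocytes, Kcnj8 for pericytes, and Aif1 and Gfap for other glia. You want each non-neuronal marker far lower relative to Map2 after sorting. That demonstrates enrichment, though it won't give you a purity percentage.
3. If Olig2 hangs on, take those cells out with anti-O4 MicroBeads before you add the cocktail. Expect an improvement with some carryover remaining.
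4. If the endothelial markers hang on, try CD31 MicroBeads. The size of the improvement is an open question, so divide a fresh suspension after your CD11b and ACSA-2 steps. Take up each half in 80 µL of ice-cold DPBS with calcium, magnesium and 0.5% BSA. Give each 20 µL of cocktail for 5 minutes at 2–8°C. Add 20 µL of anti-biotin MicroBeads to both and 10 µL of CD31 MicroBeads to one, then leave them for 12 minutes at that temperature.
5. Top each up to 500 µL and run it through a rinsed LS column on the magnet, pooling the flow-through with two 1 mL washes. Compare recovery and Ct(Cldn5) − Ct(Map2). Each added cycle roughly halves relative endothelial signal, so keep the beads if that value climbs and you can afford the cell loss.
6. Match the libraries to the yield from your final protocol. So small a region will probably give under about 100 ng, and in that case book one low-input method, such as MACE-seq, for all four pools.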